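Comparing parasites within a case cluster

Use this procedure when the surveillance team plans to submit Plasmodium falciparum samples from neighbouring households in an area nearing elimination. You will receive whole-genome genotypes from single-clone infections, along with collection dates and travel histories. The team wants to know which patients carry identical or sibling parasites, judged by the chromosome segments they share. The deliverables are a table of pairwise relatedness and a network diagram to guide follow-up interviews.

Run the standard identity-by-descent analysis with close relatives included.

1. Confirm what the segments will be used for. Immediate relatives are a concern when IBDNe is used to fit a population-size history. In simulated shrinking populations of this parasite, segments from ancestors under 1.5 generations ago cause part of a false dip around 20 generations ago, and removing them greatly reduces it. Results vary between labs, so anyone fitting such a curve should check by simulation. This request involves no such curve, and those young segments are the signal it needs.

2. Apply the usual genotype quality checks and confirm that each infection is single-clone. The caller treats each sample as one haploid genome.

3. Call segments with hmmIBD. A 2 cM minimum works for phased haploid genomes at about 25 SNPs per cM, so check that your marker density is comparable.

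4. Keep every isolate that passes quality control, and keep its longest segments. Pruning until no pair shares over half its genome would break up the clonal pairs and some of the sibling pairs that the team wants to find.

5. For each pair, add up the shared segment lengths and divide by the length of genome analysed, in the same units. Clones share nearly everything. Siblings share about half on average, with considerable spread, so report the fraction alongside any label.

6. Draw the network with isolates as nodes and shared fractions as edge weights. Add dates, households and travel histories, because relatedness alone does not establish direct transmission or its direction.

7. Send the table and network with all close pairs retained, and put the most closely related cases first on the interview list.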